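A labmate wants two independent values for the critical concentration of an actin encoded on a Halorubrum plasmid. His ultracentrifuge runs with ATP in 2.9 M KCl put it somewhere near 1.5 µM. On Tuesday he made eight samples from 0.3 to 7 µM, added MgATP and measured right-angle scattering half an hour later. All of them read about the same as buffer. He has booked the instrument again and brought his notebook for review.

The natural first move is to raise the detector gain or wait longer. However, gain amplifies background too, and an actin of this kind can remain optically undetectable for hours under conditions where it pellets. His readings therefore do not put the threshold above 7 µM.

He should spend the next session testing PEG 8000, starting at 17.6%. Crowding can produce bundles large enough to detect.

1. Compare 7 µM protein with and without PEG, using 3 mM MgATP, alongside ADP and no-protein tubes.
2. Tune the PEG until only ATP gives a strong signal. Keep track of final KCl and reject mixtures that crystallize.
3. Remake the eight samples in that mixture, with several below 1.5 µM, and hold them at 37 °C for three hours.
4. Measure at 90° and 315 nm, rereading a few later to check stability.
5. Subtract PEG blanks and fit intensity against total protein C as I = b + m·max(0, C − Cc).

The apparent Cc may well lie close to his PEG-free pelleting value. Only one protein supports that expectation, so he must make the comparison himself.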